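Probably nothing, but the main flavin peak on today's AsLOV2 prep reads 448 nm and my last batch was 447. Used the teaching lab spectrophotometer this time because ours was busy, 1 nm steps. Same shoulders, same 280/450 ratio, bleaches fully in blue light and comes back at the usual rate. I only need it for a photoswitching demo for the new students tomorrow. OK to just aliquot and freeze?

Yes, go ahead and aliquot and freeze. A 1 nm difference is well within what you'd expect between two spectrophotometers, especially with 1 nm steps. The unchanged shoulders, ratio, bleaching and recovery all say the protein is fine.

Snap freeze single-use aliquots in liquid nitrogen and store them at −80 °C. I'd keep tomorrow's portion in the fridge wrapped in foil, since it will be happy overnight and you save it a thaw.

For the demo, use a sample concentrated enough to look clearly yellow against white paper, and keep an unlit tube for comparison. Let both reach room temperature first, because recovery is noticeably slower in the cold.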